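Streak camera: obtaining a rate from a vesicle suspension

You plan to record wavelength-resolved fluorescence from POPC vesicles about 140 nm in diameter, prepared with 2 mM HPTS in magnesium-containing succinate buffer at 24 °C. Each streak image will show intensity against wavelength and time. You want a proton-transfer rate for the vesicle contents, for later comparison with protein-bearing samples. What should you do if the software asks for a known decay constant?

HPTS enclosed in these vesicles has an apparent transfer rate near half its bulk value of 9 ns⁻¹. Changing detectors does not remove that slowdown. Entering the bulk constant will misdescribe the contents, while free dye in the suspension can make the wrong constant appear to fit.

**Remedy**

1. Make the vesicles from 5 mg POPC in buffer with 2 mM HPTS, using 100 nm extrusion pores, and complete any protein insertion.
2. Separate them from free dye on a Sephadex G-25 NAP-10 column. This matters most, as selecting a wavelength band will not isolate the trapped population.
3. Collect images with 400 nm excitation, and record the instrument response at the same sweep and slit settings.
4. Extract the time profile around 470 nm.
5. Unlock the decay constant and fit the initial fall by reconvolution. A first guess of 5 ns⁻¹, or 200 ps, is reasonable.
6. Treat matching protein-free vesicles the same way and use them as the reference for protein samples.

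**If the answer looks wrong**

When vesicles give nearly 9 ns⁻¹, filter them again. Then compare them with dilute HPTS in water and with lipid-free loading solution at lumenal pH in a thin cell, keeping the camera settings and fit unchanged. Accept the bulk value if all three still agree with it.

When water itself reads much too slow, correct the response or fitting before going further. Working near the camera's resolution could exaggerate the gap between samples.

When the loading solution matches the slow vesicles, its composition may be explanation enough. Slowness in vesicles alone suggests an effect of enclosure but is no proof of membrane binding. The mechanism is undecided and does not alter the remedy. Save the filtered vesicles' fitted rate as the constant for this preparation.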